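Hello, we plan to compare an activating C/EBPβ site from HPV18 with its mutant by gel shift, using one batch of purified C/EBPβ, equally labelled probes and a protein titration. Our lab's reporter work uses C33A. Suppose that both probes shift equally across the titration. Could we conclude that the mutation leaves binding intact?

Unequal labelling is the usual objection, but your probes are matched.

A mutant resembling wild type does make me ask whether a standard background is concealing something. In yeast, an overlooked gene on a stock plasmid reportedly weakens cross-linking and so can hide real protein contacts.

The equivalent here requires a cell that fails to turn binding into transcription. C33A reporters can miss mutations that cost about fourfold in HeLa, possibly because the coactivators BRM and BRG1 are lacking. Results are inconsistent across labs, so reporter hosts need checking with a known site mutant.

Your gel shift involves neither cells nor transcription, so missing coactivators cannot erase a difference. Read it normally: matching curves, including the points below saturation, mean that the mutation preserves binding under those conditions.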